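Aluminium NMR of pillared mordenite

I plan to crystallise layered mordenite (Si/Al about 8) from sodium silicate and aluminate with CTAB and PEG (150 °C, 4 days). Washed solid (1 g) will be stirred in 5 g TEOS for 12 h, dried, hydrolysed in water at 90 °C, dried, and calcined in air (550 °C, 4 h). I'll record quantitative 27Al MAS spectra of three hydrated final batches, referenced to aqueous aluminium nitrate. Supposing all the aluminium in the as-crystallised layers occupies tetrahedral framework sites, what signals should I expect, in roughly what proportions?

Let's follow the charge on each aluminium, because we measure after calcination. At Si/Al of 8 we have roughly 1.8 mmol Al per gram of zeolite, or about 1.2 mmol per gram of organic-containing solid. Each site needs a cation. Sodium serves the internal channels, while cetyltrimethylammonium serves the layer surfaces. If surfactant makes up roughly a quarter of the mass, we have about 0.9 mmol, some paired with bromide or silanolate. It could plausibly balance a quarter to a half of the aluminium.

What happens when we burn it out? Those sites become protonic, and washing has removed most of the spare sodium that could replace it. Sodium-balanced sites survive 550 °C well, but protonic sites in thin, aluminium-rich layers are vulnerable to steam from combustion. Some lose aluminium, and others turn octahedral upon rehydration while still attached to the framework. If roughly a third convert, we get about 8–17% of the total, which is easily visible.

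Could the pillars protect them? Our 5 g of TEOS is 24 mmol of silicon, a large excess, but it supplies no cations. Water at 90 °C should itself remove little aluminium.

So we should expect two signals: a dominant tetrahedral peak near 54–56 ppm, at roughly 80–90%, and an octahedral one near 0 ppm, at roughly 10–20%. Distorted or five-coordinate sites may add weak, broad intensity at 30–50 ppm. The exact split depends on retained sodium, so we should measure Na/Al and run an uncalcined portion to confirm when the change occurs.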